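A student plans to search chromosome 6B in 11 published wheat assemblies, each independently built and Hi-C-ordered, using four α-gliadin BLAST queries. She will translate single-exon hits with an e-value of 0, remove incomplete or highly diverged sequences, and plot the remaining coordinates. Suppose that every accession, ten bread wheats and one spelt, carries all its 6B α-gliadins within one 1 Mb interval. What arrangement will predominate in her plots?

Chromosome 6B is roughly 700 Mb long, so a 1 Mb interval occupies about 0.14% of its length. Genes confined to that interval will plot at essentially one position unless the assembly misplaces them or the search admits unrelated sequences.

Misplacement is possible because α-gliadins are tandemly repeated among abundant transposons. An assembly can break within the locus, and Hi-C can put a scaffold in the wrong position or orientation, splitting one real cluster into two apparent ones. However, Hi-C contacts strongly favour nearby sequence, so errors are more often local, and small ambiguous scaffolds tend to remain unplaced. For a split arrangement to predominate, about six of the eleven assemblies would each need both a break inside the cluster and a substantial displacement of a piece carrying intact genes. Shared repeats could make the breaks recur, but independently built and ordered assemblies are unlikely to repeat the displacement so often. An occasional outlier is plausible, whereas a majority is not.

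The search is also unlikely to create a second cluster. An e-value reported as zero requires a long, strong match, and α-gliadins lack introns, so single-exon hits are appropriate. The homoeologous loci on 6A and 6D, and the related γ-gliadins and low-molecular-weight glutenins on group 1 chromosomes, lie outside the searched sequence. Strict filtering, collapsed repeats and unplaced scaffolds may reduce the number of copies recovered, but removing points cannot spread the remainder beyond their true interval.

The predominant arrangement will be one compact α-gliadin cluster per accession on the short arm of 6B, at the Gli-B2 locus, spanning about 1 Mb or less in both the bread wheats and the spelt. It will look like a single mark at chromosome scale, with copy number, internal spacing and absolute coordinates varying somewhat on closer inspection. An isolated distant group in one assembly would warrant checking its scaffold boundaries and Hi-C contacts.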